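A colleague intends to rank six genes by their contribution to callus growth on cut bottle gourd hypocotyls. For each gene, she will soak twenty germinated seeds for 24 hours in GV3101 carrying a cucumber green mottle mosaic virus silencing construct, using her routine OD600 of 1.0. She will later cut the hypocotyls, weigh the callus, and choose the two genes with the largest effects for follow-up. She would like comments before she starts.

Lower every suspension, including the empty-vector control, to OD600 0.4. Her routine density belongs to cotyledon injection. In this seed treatment it gives phytoene desaturase (PDS) bleaching in only about a quarter of seedlings, while 0.4 gives it in about nine-tenths. Oxygen shortage or a defence response could be responsible, but both are guesses, and the advice depends on neither.

The difference matters for her ranking. She could expect roughly five silenced plants per gene as planned, against roughly eighteen after dilution. With so few responders, effects would shrink towards zero, and the order of the genes could largely reflect which groups happened to contain more silenced plants.

The 24-hour soak can stay, carried out in the dark at 20–23°C with the radicles partly out of the liquid. She should add a PDS group to check delivery and measure each target transcript in hypocotyl tissue, since white leaves don't guarantee knockdown at the cut. With those additions, she should run the screen at 0.4 and rank only the genes whose knockdown is confirmed.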